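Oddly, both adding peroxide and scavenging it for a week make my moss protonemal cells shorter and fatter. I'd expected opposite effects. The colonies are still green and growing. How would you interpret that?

My best guess is that tip growth needs peroxide within a fairly narrow range. Too little can disrupt the calcium signalling and wall cross-linking that keep growth focused, while too much can stiffen the wall or disturb actin. Either could give short, fat cells. After a week, though, green colonies can also look like this for other reasons.

I'd check these in order:

1. Look for a shift in cell type. Chloronemata are naturally shorter, with dense chloroplasts and transverse cross walls, while caulonemata have oblique ones. Stain with calcofluor and compare like with like. Rounded cells in chains suggest brood cells, a stress response.
2. Separate direct effects from slow adaptation. Film tips for the first few hours across about four doses of each treatment. Rapid slowing or swelling supports a direct effect, and normal new growth after washout shows it is reversible.
3. Test the scavenger's specificity. Use a matched control, such as KCl for iodide or heat-inactivated enzyme for catalase, and try a second, unrelated scavenger.
4. Confirm that peroxide actually moved in opposite directions, ideally with HyPer7. Added peroxide can disappear within hours, so refresh it daily.
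5. Check superoxide too. Days of iodide can raise it in Arabidopsis petals, perhaps because peroxide normally restrains it. The direction varies between tissues and may differ in moss or with other scavengers, so compare mock and scavenged filaments with dihydroethidium. If it rises, the shape change could reflect less peroxide, more superoxide or both.

The most telling experiment is to titrate peroxide into scavenger-treated cultures. If an intermediate dose restores length and width in subapical cells, an optimum is likely. If none does, suspect a scavenger side effect.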